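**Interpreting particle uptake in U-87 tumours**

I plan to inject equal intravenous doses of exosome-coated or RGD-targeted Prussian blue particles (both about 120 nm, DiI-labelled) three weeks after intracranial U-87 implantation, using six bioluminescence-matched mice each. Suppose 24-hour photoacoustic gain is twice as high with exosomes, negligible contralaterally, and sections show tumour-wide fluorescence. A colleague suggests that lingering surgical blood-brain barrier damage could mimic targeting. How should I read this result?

Your colleague's mechanism is real, since a needle does breach the barrier, but that leak is greatest in the first few days and should have largely resolved by three weeks. Any remainder should be concentrated along the track, whereas your fluorescence spans the tumour. Both groups also had the same surgery and received particles of the same size. To explain your result, a narrow, mostly healed wound would have to supply about half the exosome signal while favouring one coating, which is unlikely.

The tumour's own vessels matter more. Established U-87 tumours are leaky, so particles can enter passively while the contralateral brain excludes them. This probably contributes substantially in both groups. It does not undo the twofold difference at matched tumour burden, but it leaves the cause open, because longer circulation or better retention could produce that advantage as readily as specific recognition.

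DiI can also transfer from particles to nearby membranes, so the sections alone could overstate how far the cores spread. Your main comparison is protected from this because the photoacoustic gain comes from Prussian blue. Provided the doses were matched on Prussian blue content, the coatings are unlikely to change its signal twofold, and a quick phantom comparison would confirm that.

I would read the result as roughly twice the tumour accumulation at 24 hours with exosome coating as with RGD targeting, with good selectivity over normal brain. Lingering surgical damage is not a persuasive explanation, and you do not need a sham-surgery group to support that comparison. Describe it as improved tumour delivery. If you later want to claim active targeting, add blood clearance curves and an untargeted particle with similar circulation. A claim of crossing an intact barrier would need a model that preserves one.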